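Bacteria given a large dose of unlabelled zinc can swell their zinc content many times over. The dose is intended only to chase out a radioactive tracer, but it can slow the tracer's exit, possibly by inhibiting the cells or by competing with the tracer for exporters.

Antibody used to spot a secreted protein on live endothelial cells holds that protein at its release sites. With actin also disrupted, secretory granules increasingly fuse with already-fused ones, probably because membrane retrieval stalls. Both tools disturb the traffic they report.

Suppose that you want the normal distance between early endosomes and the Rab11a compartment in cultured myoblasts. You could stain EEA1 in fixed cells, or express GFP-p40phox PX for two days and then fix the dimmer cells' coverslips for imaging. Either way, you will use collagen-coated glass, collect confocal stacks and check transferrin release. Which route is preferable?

Only the second route puts a binder into cells that are still working.

| Tool | Acts on | Possible misreading |
|---|---|---|
| Zinc chase | Cellular zinc pool | Export is slow |
| Live antibody | Departing cargo | Actin loss alone drives extra fusion |
| PX | Endosomal PI3P | Myoblasts lack central Rab11a |

You could therefore lose the landmark from which you meant to measure.

Expressed PX resembles a Vps34 inhibitor in fibroblasts: Rab11a disperses and the pericentriolar compartment goes, while transferrin exits on schedule. A weaker chase helps the bacteria, but weaker fluorescence does not certify these cells. Myoblasts may respond likewise, so choose EEA1 staining, with Rab11a and γ-tubulin. If you later need PX, first require its juxtanuclear Rab11a fraction to match untransfected cells and the non-binding R57Q control.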